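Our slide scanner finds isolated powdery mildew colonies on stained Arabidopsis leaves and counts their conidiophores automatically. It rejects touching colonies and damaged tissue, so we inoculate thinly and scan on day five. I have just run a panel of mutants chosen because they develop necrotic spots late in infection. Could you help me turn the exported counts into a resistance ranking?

Add a heavily inoculated, later batch before ranking anything. The thin inoculum that suits your software can delay and weaken necrosis, so a resistant mutant may support normal colonies on day five. Reanalyzing those images cannot reveal a response that had not yet happened.

Expose three-week-old mutants and wild type together to approximately 100 conidia/mm², checking delivery with agar-coated coverslips. At seven days, stain one leaf from each of at least ten plants per genotype with trypan blue.

Turn off colony detection and the damage filter. Have the scanner sample five random 0.16 mm² tiles per leaf, even if they are necrotic or hold no fungus. Divide the mature conidiophore total by 0.8 mm², and check some tiles by eye. Rank genotypes relative to wild type using plants as replicates, then confirm in a fresh inoculation. Retain the thin inoculation to detect earlier effects.

This dose and date may not suit every mutant. Record lesion onset in a pilot, check that uninoculated plants stay clear, and harvest roughly three days after spotting begins.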